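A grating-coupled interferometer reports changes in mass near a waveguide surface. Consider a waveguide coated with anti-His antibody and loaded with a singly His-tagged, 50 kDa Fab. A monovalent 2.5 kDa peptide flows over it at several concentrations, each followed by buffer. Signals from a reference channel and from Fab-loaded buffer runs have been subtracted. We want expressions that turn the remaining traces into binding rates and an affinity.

Separate association from dissociation whenever traces sag or end below zero increasingly with concentration, once reference binding is excluded. Without those signs, global 1:1 fitting is suitable. The reason follows from a mass balance.

The bound peptide signal B obeys

dB/dt = ka × C × (Rmax − B) − kd × B.

Blanks remove spontaneous Fab loss. However, binding can apparently release additional Fab, whose signal L has no counterpart in a blank. We therefore observe

R = B − L.

Losing a fraction f of fully active Fab gives L/Rmax = f × 50/2.5, so a 1% loss cancels a fifth of the maximum peptide signal. Global fitting assumes L = 0, which should inflate kd and distort ka.

Early in the injection, L is small, and integration gives

R ≈ Req × (1 − exp(−kobs × t)), where kobs = ka × C + kd.

Fit each trace only as far as its plateau, before any decline. Regress kobs on molar C to obtain ka as the slope.

After injection, C = 0 and B decays exponentially, but the lost Fab stays lost. Treating L as constant and restarting the clock gives

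R = A × exp(−kd × t) + offset.

The offset represents −L, so it must be free to be negative. The affinity is KD = kd/ka. For unresolvably fast rates, setting dB/dt = 0 gives Req = Rmax × C/(KD + C). Fit this to the plateaus before any decline and report KD alone.

The derivation predicts linear kobs, an intercept compatible with kd, and no rise in kd with concentration. Test all three, because the release mechanism is unproven and constant L is an approximation. Also vary the windows and remove the highest concentration. Shifting estimates or curved residuals call for firmer attachment, such as biotin capture. Report exclusions, capture method and antibody format, and measure the format you intend to use.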